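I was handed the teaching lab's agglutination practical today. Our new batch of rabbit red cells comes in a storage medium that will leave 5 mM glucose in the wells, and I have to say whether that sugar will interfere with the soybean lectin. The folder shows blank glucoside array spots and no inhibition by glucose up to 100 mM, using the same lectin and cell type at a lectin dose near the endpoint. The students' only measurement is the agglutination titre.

Most people would first consult the inhibition series, and I think that is right. I would need direct binding measurements before calling free glucose a non-binder, since arrays and competition both miss separate pockets that enclose the anomeric hydroxyl. But our students measure only agglutination, so my question concerns just the sites that grip red cells. The series tested those very sites at twenty times our glucose concentration.

I will approve the cells, keep the usual lectin-free wells, and note that 5 mM glucose does not inhibit agglutination under these conditions.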